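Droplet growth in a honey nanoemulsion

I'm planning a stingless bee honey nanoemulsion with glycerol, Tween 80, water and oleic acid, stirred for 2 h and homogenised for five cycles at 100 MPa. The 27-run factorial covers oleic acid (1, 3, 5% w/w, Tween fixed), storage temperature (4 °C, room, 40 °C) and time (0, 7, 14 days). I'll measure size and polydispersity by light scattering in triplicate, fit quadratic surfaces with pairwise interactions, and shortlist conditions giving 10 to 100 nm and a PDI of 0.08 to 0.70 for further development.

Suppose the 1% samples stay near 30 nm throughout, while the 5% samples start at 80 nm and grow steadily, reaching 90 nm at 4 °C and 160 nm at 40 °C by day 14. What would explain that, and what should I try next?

Homogenisation breaks the oil into droplets, and Tween 80 must coat the new surface before they merge again. With Tween fixed, going from 1% to 5% oleic acid cuts the surfactant available per gram of oil fivefold, giving larger, less well protected droplets. These can then grow by coalescence or by Ostwald ripening, in which oil passes from small droplets to larger ones through the water, helped by micelles. Warming speeds that transport and dehydrates Tween's head groups, weakening the barrier between droplets.

Your pattern is therefore best explained by too little surfactant for the 5% oil load, with growth accelerated by heat. At 1%, there is enough Tween to maintain very small droplets. At 5%, average droplet volume rises roughly 1.4-fold at 4 °C and eightfold at 40 °C. A quadratic fitted to three levels could miss the exact shape between them, but these trends and your shortlist follow directly from measured sizes, so that doesn't affect the conclusion.

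Take the 1% formulation forward, provided its PDI meets your criterion, and keep 3% if it also stays in range. The 5% formulation fails at 40 °C. It passes on size at 4 °C on day 14, but continued growth at that rate would take it past 100 nm in roughly another two to three weeks.

If you need 5% oil, raise the Tween next, trying perhaps two and three times the present amount, and repeat the storage series with more time points. A linear rise in radius cubed with a fairly steady distribution width would suggest ripening, which you can slow by replacing some oleic acid with a long-chain triglyceride such as sunflower oil. A rising PDI or a second population of large droplets would point towards coalescence, for which extra Tween is the first remedy.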